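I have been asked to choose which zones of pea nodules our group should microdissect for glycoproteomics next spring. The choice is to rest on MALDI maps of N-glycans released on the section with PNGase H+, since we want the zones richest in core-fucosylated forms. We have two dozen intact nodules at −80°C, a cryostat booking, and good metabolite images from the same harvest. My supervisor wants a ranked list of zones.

First I must fix these nodules in formalin and embed them in paraffin. Cryosections could give no glycans to rank, probably because unfixed glycoproteins wash away or their glycans stay inaccessible. The earlier freezing is acceptable.

I will fix in 10% formalin for 24 hours, rinse, process into paraffin and cut 7 µm sections. After dewaxing and rehydration, they get 30 minutes of steaming in citraconic buffer near pH 3. Then they go straight into the desiccator, because the usual water exchange would remove the acidity that PNGase H+ needs. Enzyme, two humid hours at 37°C and CHCA matrix follow. Pixels of 50 µm will resolve the zones.

The evidence against frozen sections is thin and other labs' results are mixed, so this may not hold for pea. I will check a fixed pilot beside a cryosection, looking for xylosylated and core-fucosylated glycans on tissue and no signal in cracks. Only then will I rank zones. Some nodules will stay frozen for the dissection.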